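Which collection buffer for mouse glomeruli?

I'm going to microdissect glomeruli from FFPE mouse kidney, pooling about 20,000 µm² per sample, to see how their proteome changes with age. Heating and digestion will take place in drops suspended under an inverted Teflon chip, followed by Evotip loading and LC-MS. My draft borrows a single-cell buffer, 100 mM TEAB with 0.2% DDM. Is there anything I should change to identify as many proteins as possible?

The main change is to take out the DDM. Also bring the TEAB down to 25 mM.

Single-cell recipes include DDM to keep protein off surfaces. Yet when microdissected FFPE breast cancer tissue goes through your format, the detergent costs both protein and peptide identifications. The loss is already there at 0.02% and is larger at your 0.2%. Whether kidney behaves the same way is unproven, and labs don't all get the same outcome, so treat this as a starting recipe to verify.

Cover each sample with 13 µL of buffer. Invert the chip over a 96-well plate chilled to −20 °C, heat for 40 minutes on a 90 °C block with its lid off, and cool for five minutes. Add 2.5 µL of detergent-free trypsin/Lys-C at 5–10 ng/µL and digest, hanging, for an hour at 37 °C. Acidify with 1 µL of 10% formic acid and spin into conditioned Evotips.

On your first chip, include at least five matched pools without DDM and five with 0.02%. Search the sets separately and count protein groups, peptides and your glomerular proteins. Stay detergent-free for the ageing series unless DDM wins on the counts you need by more than the replicate scatter.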